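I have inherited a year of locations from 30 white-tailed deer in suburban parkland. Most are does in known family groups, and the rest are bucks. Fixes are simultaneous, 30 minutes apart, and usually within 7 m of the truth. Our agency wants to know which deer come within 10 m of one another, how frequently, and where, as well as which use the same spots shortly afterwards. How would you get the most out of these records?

Plan to deliver two estimates for each pair, one observed and one interpolated. Fixes alone miss a buck's passing visit. Interpolation can find it, yet may make a doe and her daughter seem to meet less often than the collars recorded. The likely cause is that each path is smoothed independently, moving it by metres when only 10 m defines contact.

First, save the daily contact rates from the untouched fixes, and label each pair as belonging to the same family or not.

Second, fit continuous-time movement models deer by deer, and predict locations for the same minutes. Check how large the departures from the fixes are relative to 10 m.

Third, give each pair of locations the weight f(distance) × g(lag). Let f be one inside the threshold and zero outside. Direct encounters use simultaneous locations only. For later visits, take g = exp(−lag/T), with T the average time the deposited material persists, and record each direction separately.

Fourth, return to half-hour resolution before calculating daily rates, so that extra time steps do not masquerade as extra encounters. Any close minute makes an interval a direct contact. This will not necessarily rescue erased contacts, since neighbouring predictions share much the same displacement.

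Fifth, and above all, audit every pair against its raw rate. Count links that appear, vanish, rise and fall, keeping family pairs apart from the others. Read off modelled separations at the moments when collars showed contact. Relatives have the most to lose, and their losses can exceed their gains.

Sixth, map rare encounters from the predictions, and give the agency both rates wherever family contacts were erased. Modelling relatives jointly is an option, though an unproven one.

Finally, try 5 m, 15 m and different fits. You have no ground truth, so subsample detailed or simulated tracks that include families, and measure both missed and spurious encounters.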